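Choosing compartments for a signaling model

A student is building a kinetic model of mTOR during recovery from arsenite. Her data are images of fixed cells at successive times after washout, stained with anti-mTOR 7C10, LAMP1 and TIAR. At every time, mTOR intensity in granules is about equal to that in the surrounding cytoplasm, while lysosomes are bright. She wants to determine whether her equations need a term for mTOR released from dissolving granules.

Write background-subtracted intensity as I(a,c) = d(a,c) × M(c), where M is mTOR concentration in compartment c and d is antibody a's detection efficiency there. Dividing by cytoplasm gives true enrichment multiplied by d(a,c)/d(a,cytoplasm). Poor detection therefore mimics absence, and 7C10 detects granule mTOR poorly.

It follows that each compartment needs its own antibody. Before dropping the term, stain parallel coverslips with 7C10/LAMP1 and sc-1549-R/TIAR, as both mTOR antibodies are rabbit. Retain it if granules show enrichment that mTOR knockdown removes. The efficiencies are known only qualitatively, so these intensities cannot supply pool sizes.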